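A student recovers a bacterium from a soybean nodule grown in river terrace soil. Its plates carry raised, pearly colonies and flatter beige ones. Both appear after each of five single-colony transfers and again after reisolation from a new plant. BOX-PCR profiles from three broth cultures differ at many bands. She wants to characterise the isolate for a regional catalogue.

Question 1. Does the persistence of both forms show that one strain makes them?

Answer. It does not. Two bacteria can cling together, found one colony and inhabit one nodule, even if only one nodulates. Her conflicting fingerprints add to the suspicion of a mixture.

Question 2. How can she separate them?

Answer. She should vortex a single colony at full speed for five minutes in buffer containing sodium deoxycholate. Since the procedure is sparsely tested, she should compare dilute concentrations with a detergent-free control and select one that kills neither type. She should then dilution-plate, incubate for a week or longer, and subculture several colonies of each form.

Question 3. What would justify cataloguing two strains?

Answer. Each line must keep one morphology and its own reproducible fingerprint. She should identify each by 16S rRNA and housekeeping genes, and test it alone on soybean beside uninoculated controls. If the forms instead match genetically and both recur after dispersal, dimorphism is plausible. Until she knows, purity remains unresolved.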